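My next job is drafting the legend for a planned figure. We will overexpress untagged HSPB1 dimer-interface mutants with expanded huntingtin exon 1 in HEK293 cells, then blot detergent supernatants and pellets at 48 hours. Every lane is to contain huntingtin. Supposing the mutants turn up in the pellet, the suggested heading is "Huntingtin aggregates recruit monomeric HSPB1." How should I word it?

I should request lanes with each exact mutant alone, beside wild type and an aggregating standard, comparing pellet-to-supernatant ratios across three repeats under identical conditions. Untagged SOD1 F50E/G51E, overexpressed alone, rivals A4V for insolubility by 48 hours. My own bet is that lost dimerization explains it, so I wonder about our mutants too. Images wouldn't reassure me, since that human monomer's fluorescent fusions look soluble.

Any mutant pelleting well above wild type alone will need independent evidence of association before I write "recruit." For now, my heading is "Detergent fractionation of HSPB1 interface mutants."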